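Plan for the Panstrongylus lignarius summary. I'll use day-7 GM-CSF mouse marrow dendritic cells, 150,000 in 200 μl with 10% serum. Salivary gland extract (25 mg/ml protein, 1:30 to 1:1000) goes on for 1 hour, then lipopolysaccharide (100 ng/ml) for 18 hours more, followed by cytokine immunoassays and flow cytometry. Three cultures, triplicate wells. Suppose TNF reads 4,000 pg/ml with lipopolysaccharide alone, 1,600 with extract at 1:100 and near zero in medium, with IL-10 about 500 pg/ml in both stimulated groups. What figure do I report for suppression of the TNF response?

Report 60% suppression of lipopolysaccharide-induced TNF at the 1:100 dilution, which corresponds to 250 μg/ml of extract protein.

The calculation is (4,000 − 1,600) / 4,000 × 100, so 40% of the response remains. The medium control is near zero, and subtracting it makes no practical difference. Work out the percentage separately for each culture against its own lipopolysaccharide control, averaging the triplicate wells first, then give the mean and spread with n = 3.

Lower TNF could in principle mean that the extract had simply killed the cells. To explain this drop, though, it would have to remove more than half of them early, since most TNF is released in the first several hours. That should pull IL-10 down too, yet IL-10 stays at about 500 pg/ml in both groups. General cell loss is therefore an unlikely explanation, and the pattern fits a selective reduction in TNF.

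The summary can read: "Salivary gland extract at 1:100 reduced lipopolysaccharide-induced TNF by 60%, from 4,000 to 1,600 pg/ml, with IL-10 unchanged."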